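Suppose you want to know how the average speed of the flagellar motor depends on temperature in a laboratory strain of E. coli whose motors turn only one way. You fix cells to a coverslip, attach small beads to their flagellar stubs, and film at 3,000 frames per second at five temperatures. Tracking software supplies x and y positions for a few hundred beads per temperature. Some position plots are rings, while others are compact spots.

Many of those spots may be turning motors. Measuring only rings can exclude most rotors and favor slow ones. Following the spots' angles also gives low speeds, because noise carries points across the center and loses turns. Both selection and measurement should therefore use spectra.

Remove bead pairs and jumping tracks, then compute the two-sided power spectrum of x + iy. Call forward power F and reverse power R. Nonrotational noise feeds both equally on average. Score each bead as sum(F − R)/sum(F + R), summing from the lower of 10 Hz or 5% of typical speed to half the frame rate.

For pausing beads, keep the longest stretch above one-third of maximum speed. Fit a Gaussian to F − R, and read revolutions per second from its center. Initially require scores of at least 0.15 overall and 0.2 while spinning, with the Gaussian covering at least 80% of the difference area. Tighten these until almost no beads on de-energized cells pass, then average at each temperature.

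The bias depends on the setup, so measure yours by comparing spectral speeds of rings and accepted spots.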